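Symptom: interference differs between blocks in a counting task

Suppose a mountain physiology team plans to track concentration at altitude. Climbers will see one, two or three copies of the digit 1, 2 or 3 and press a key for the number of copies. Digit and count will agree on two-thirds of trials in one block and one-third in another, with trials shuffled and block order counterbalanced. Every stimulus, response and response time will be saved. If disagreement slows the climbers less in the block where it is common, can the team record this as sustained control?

Check each digit's history first. In first blocks of the three-colour keypress Stroop task, the corresponding block difference disappears after adjusting for whether the word required the same response when last shown. Adjusting for previous-trial congruency removes only about half. Laboratories' results vary, and the size for counting is unsettled. If the same holds here, fast repeated pairings would pass for concentration.

1. In the unfiltered log, find each digit's latest earlier appearance within climber and block, however distant. Set `match` to +0.5 if it required the current key and −0.5 otherwise.
2. Remove first appearances and trials with an error on the current trial, previous trial or that earlier appearance.
3. Fit multilevel response-time models of `congruency * block_type` to identical trials, with and without `match`.
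4. Add previous-trial response repetition and separate match terms for lags of 1, 2, and 3 or more, since immediate repeats could inflate the adjustment.

If little changes, report both models and keep the original estimate. If part survives, report that part. If the interaction falls to near zero with a narrow interval, record that recent digit history can account for it.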